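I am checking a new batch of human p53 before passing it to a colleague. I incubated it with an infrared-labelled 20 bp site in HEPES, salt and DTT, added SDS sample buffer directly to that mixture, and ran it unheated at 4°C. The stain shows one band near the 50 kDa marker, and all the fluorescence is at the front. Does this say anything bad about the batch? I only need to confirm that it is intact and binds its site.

Your gel looks as it should, and the ordinary reading is correct: SDS unfolded the protein and released any bound probe.

A short duplex can accompany p53 through a cold SDS gel when the complex has first been mildly fixed with glutaraldehyde. In that case, you would look for dye at the tetramer and above. Your reaction went straight from binding buffer into detergent, with nothing to crosslink the subunits. Keeping it cold does not substitute for fixation, so active and inactive batches would both give monomer and free DNA.

Use this gel to judge integrity. A single band at the expected position, without smaller fragments, suggests that the protein is largely intact.

Then test binding with a standard native mobility shift. Hold the probe concentration constant, add increasing protein, and load without SDS. Include probe alone and, if available, a batch you trust. Challenge the shift separately with excess unlabelled specific and nonspecific duplexes. If the specific competitor removes it much more effectively, you can hand the batch over.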